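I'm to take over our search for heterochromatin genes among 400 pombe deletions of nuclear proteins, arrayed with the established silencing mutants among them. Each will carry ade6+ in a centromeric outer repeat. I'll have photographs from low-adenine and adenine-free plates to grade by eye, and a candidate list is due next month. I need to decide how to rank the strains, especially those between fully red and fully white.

Intermediate growth without adenine is richer in known silencing genes than intermediate colour, although the two readouts are about equally good for strong defects. Ranking by paleness would therefore lengthen my list without adding known genes.

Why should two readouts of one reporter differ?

The reason is unknown. Known genes are also only a proxy for true hits, so I can't say whether strains that just turn pink are false leads or weak mutants awaiting annotation.

I can still test which readout serves me better. I'll give each a four-class score, with 1 for the strongest derepression, and compute known genes over total strains per class. My starting list will be growth classes 1 and 2, of any colour, extended until known genes run out. It must include mild mutants, and my sir2Δ control must stand apart from wild type.

Roughly half the unannotated candidates won't derepress the native repeats, so I'll book RT-qPCR now. Growth will set the ranking unless my own counts put colour ahead.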